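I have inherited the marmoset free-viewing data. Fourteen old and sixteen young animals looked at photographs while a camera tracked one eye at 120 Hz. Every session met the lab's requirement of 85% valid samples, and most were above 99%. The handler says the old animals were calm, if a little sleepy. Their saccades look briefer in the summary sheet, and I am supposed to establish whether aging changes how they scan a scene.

Above all, I need to fit `duration ~ age_group + sex + percent_invalid` and report it beside the fit without the last term. Each animal gets one row, with loss calculated over the viewing periods and kept continuous.

My reason is that drooping eyelids hide pupils. At 120 Hz a saccade covers only a few samples, so a tiny gap can clip or split it, and long saccades get hit most. Even a session that is 99% valid can be distorted if its gaps gather around eye movements. Age may well cause the sleepiness, but a clipped saccade is still a measurement error.

I will also compare loss between age groups with a rank-sum test and plot duration against it. The ranges must overlap for adjustment to help. If two or three animals dominate, I will refit without them.

My summary will give confidence intervals for both age estimates and the loss slope. If the age effect does not hold, I will write that it cannot be distinguished from tracking quality, which leaves a real effect possible.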